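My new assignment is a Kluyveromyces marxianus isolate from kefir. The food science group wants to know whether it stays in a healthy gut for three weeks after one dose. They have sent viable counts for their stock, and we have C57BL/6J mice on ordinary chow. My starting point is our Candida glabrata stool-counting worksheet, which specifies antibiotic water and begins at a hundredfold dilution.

Antibiotics would spoil the healthy gut they care about, and that dilution could hide survivors. Untreated mice can carry C. glabrata for three weeks at only about 10³ CFU/g of cecum. Even that is one facility's experience, with unexplained clearance elsewhere, so I cannot assume it for kefir yeast.

I will first try several cages on plain water, alongside separate saline controls. I will plate undiluted stool homogenates, look for a late plateau, and culture ceca on day 21, reporting the fraction positive and my detection limit. Clearance may be the true answer.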